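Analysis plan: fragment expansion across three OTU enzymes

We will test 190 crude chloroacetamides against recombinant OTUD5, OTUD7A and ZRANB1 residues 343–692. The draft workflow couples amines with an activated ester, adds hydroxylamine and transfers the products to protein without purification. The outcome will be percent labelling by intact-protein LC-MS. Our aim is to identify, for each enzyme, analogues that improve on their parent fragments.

The ZRANB1 aliquots will be removed before hydroxylamine is added and screened unquenched. This construct loses its MS signal with quenched libraries, so a uniform workflow would leave it without usable measurements. OTUD5 and OTUD7A keep their signal and will receive quenched material. These assignments rest on practical experience of screens rather than controlled testing.

Conversion will be checked by LC-MS at 1 hour. Incubations will start from 50 µM library and 0.5 µM enzyme in 25 mM HEPES pH 7.5 and 50 mM NaCl, held at 4 °C for 24 hours. Every plate will carry DMSO-only wells, reagent-only wells and the parent fragments.

Labelling will be expressed as adduct intensity over total protein intensity, and compounds that add more than once will be excluded. Because unconsumed ester can acylate protein amines and may overstate labelling, ZRANB1 values will not be pooled or compared with those from the two quenched screens.

An analogue will qualify when it labels once and exceeds its parent on the same enzyme. We will purify each qualifying analogue and report as hits those confirmed on retesting.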